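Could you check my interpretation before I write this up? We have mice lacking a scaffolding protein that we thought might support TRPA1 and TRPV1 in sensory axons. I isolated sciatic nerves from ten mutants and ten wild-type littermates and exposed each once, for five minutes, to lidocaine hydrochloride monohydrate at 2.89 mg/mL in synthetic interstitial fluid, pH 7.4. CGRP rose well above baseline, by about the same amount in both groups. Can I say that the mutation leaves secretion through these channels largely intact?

Yes. Matching responses would be misleading at 30 mM lidocaine, where wild-type release drops and a channel-independent route lets even double knockouts secrete. Your recipe, however, works out to 10 mM. At that concentration, losing either channel removes over 90% of release, so a severe defect would have been obvious.

Go ahead with the ordinary analysis. Subtract each nerve's baseline, compare genotypes with a Mann–Whitney test, and report the difference with its confidence interval. You can conclude that channel-mediated secretion is largely preserved, with the interval showing how small a deficit you might have missed.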